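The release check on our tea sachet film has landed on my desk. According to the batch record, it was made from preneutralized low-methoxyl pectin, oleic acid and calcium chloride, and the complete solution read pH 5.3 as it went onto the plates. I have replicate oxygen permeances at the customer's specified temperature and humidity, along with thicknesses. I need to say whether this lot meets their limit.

These readings come from oxygen crossing a dried network in which calcium joins ionized pectin groups. Chloride can sour the casting mix to around pH 3.5, leaving half those groups uncharged. In that case I would try equal moles of calcium propionate or acetate, checking it beside chloride because findings vary among labs. But this solution was at 5.3 with everything added, which means roughly 98% ionization. I have no acidity to correct. I will confirm the thicknesses are within tolerance and compare the permeance, with its uncertainty, against the limit as usual.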